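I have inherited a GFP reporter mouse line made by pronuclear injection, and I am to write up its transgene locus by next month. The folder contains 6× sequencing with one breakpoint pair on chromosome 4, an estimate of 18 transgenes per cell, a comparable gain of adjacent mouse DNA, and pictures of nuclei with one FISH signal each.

I could write "18 copies at this site," but everything here would look much the same if some sat in a separate head-to-tail block. Its two junctions could go unsequenced, and its FISH signal could be faint or merged. I need a transgene-probed Southern using an enzyme that cuts the construct once. The mapped repeats hold roughly 18 × junction-band signal / total signal, while a construct-length band points to uninterrupted repeats. Then I'll hybridize combed DNA with transgene and flank in two colors, classifying about a hundred transgene-positive fibers, including those lacking flank.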